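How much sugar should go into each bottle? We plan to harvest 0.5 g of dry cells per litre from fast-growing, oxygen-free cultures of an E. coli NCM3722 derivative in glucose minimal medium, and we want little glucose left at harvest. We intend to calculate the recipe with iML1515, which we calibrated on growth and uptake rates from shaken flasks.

Fitted ATP maintenance is modelled production minus explicit costs, so it belongs to the conditions of the fit. In this system it reaches roughly 70 mmol/gDW/h aerobically, but stays near 20 across anaerobic growth rates. Excess maintenance inflates predicted uptake q, and hence your recipe, since glucose required = biomass formed × q/μ.

Labs' results differ, so measure one fast anaerobic culture. Close oxygen, fix growth μ and succinate secretion, and minimise q. If it misses the measurement beyond error, refit maintenance slope and intercept independently at several anaerobic growth rates. Calculate the recipe from the q that matches.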